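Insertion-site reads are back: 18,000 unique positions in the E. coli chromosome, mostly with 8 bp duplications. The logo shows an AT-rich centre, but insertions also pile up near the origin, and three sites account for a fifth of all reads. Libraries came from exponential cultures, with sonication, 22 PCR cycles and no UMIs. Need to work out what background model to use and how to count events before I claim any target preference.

Count each unique combination of position and orientation once per independent library, and compare these with random sites weighted by local DNA copy number. The origin pile-up is expected, because exponential cells carry more origin-proximal DNA, often two- to fourfold more than at the terminus in rich medium.

After 22 cycles without UMIs, read counts mix insertion frequency with PCR bias and clonal growth. Merge the two ends of each insertion using the 8 bp duplication, and collapse rare neighbours within a base or two of very abundant sites. If you have paired reads, distinct sonication breakpoints give a useful molecule count, though they saturate at abundant sites and cannot separate siblings from independent insertions.

The best background is shotgun sequencing of the same genomic DNA, smoothed over 10 to 50 kb. Failing that, fit a smooth origin-to-terminus trend to your unique sites, accepting that this absorbs any real origin preference. Draw about 100 control positions per observed site from that background, apply the same mapping filters, and exclude repeats such as the rRNA operons. Mask essential genes in both sets if the cells grew after insertion.

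Then rebuild the logo from unweighted sites, aligned on the duplication and oriented by the element, with about 20 bp either side. Repeat with controls matched for surrounding GC content, since PCR bias and the dispensability of AT-rich islands can both mimic preference. A sharp, position-specific signal that survives this is convincing, and with 18,000 sites, effect size matters more than the P value.

The three dominant sites are most likely early insertions that expanded, or PCR jackpots. Many breakpoints in just one culture suggest a clone, whereas few suggest PCR. Recurrence across independent cultures supports a hotspot, once you have excluded mispriming, pre-existing copies and cross-contamination by inspecting the junctions. They will barely affect an unweighted logo, but to claim hotspots, sequence at least three independent cultures with UMIs and fewer cycles.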